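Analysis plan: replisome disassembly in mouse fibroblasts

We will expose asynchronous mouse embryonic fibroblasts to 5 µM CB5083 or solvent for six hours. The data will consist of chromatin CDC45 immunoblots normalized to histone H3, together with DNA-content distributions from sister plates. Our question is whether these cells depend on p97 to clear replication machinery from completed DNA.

Prelabel sister plates with EdU and quantify their advance before interpreting any CDC45 difference. In human cells this exposure strongly delays S phase without visibly altering DNA distributions, so we will not accept matching distributions as evidence of normal cycling in mouse cells.

Plates will receive 10 µM EdU for 20 minutes, a wash, and then inhibitor or solvent. We will collect them immediately, at six hours, and when solvent controls complete S phase.

The primary cell-cycle measure will be the increase from baseline in (mean DNA signal − G1 peak)/(G2 peak − G1 peak), calculated for undivided EdU-positive cells and compared between arms. Additional plates will receive 10 µM EdU for the last 20 minutes, providing intensity per S-phase cell and, by co-staining, the phospho-histone H3 fraction.

If advance, synthesis, mitotic fraction and DNA distribution all match controls, we will take excess CDC45 in G2-gated, extracted cells as support for failed unloading. If advance or synthesis falls, we will report retention with a probable contribution from stalled forks and pursue unloading through LRR1 depletion.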